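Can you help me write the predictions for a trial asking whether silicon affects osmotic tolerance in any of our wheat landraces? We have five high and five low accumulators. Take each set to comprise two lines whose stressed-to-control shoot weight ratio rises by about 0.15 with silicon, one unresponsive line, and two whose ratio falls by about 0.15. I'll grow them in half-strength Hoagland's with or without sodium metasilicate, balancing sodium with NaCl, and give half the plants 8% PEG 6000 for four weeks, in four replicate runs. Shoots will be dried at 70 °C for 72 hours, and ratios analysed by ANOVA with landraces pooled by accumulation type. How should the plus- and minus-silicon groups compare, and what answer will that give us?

Within each accumulation type, the average change is (2 × 0.15 + 0 − 2 × 0.15)/5, which is zero. Pooling therefore cancels the responses you want to detect and adds them to the error variance. More replication cannot fix that.

The pooled plus- and minus-silicon ratios should be nearly equal, with no silicon effect or silicon-by-type interaction expected. That would misleadingly suggest silicon does nothing, although eight of ten landraces respond. Instead, test the silicon-by-landrace interaction with run as a block, and estimate each line's response, adjusting for multiple comparisons. Predict four lines improving, four worsening and two unchanged, with significance depending on the scatter among runs.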